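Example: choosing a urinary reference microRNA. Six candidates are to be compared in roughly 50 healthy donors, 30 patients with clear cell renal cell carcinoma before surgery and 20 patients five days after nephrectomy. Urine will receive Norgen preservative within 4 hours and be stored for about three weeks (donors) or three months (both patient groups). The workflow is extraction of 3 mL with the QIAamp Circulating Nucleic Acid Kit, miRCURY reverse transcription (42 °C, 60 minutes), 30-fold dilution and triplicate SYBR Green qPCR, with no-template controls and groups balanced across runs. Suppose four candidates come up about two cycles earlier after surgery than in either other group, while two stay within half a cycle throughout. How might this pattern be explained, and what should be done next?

Two cycles is roughly fourfold more template, so let's ask what differs about the postoperative tubes. Storage separates donors from patients, but both patient groups wait three months, and donors agree with the preoperative group. Storage therefore fits poorly, and the runs are balanced.

Could extraction or reverse transcription be more efficient after surgery? Urine varies in salts and inhibitors, and equal volumes and no-template controls do not cancel that. But we would need about fourfold better performance than in both other groups, after column purification, for four targets while sparing two. A general change in efficiency, or simply more concentrated urine, should move all six. Sequence-selective recovery is possible, but a split this large makes it a less likely explanation.

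We should also ask whether the steady pair is really measuring anything. If both sit near the detection limit, SYBR background could make them look constant, and our argument against a general shift would weaken. Single correct melt peaks, proportional dilution curves and clear separation from the blanks would dispose of that.

Meanwhile, five days after nephrectomy we have good reasons for a selective change in the urine itself. Blood cells, inflammation, catheter irritation and tissue repair all contribute their own microRNAs. Tumour removal alone fits poorly, because we would expect it to move patients towards the healthy values.

The likeliest reading is thus a real, surgery-related rise in four microRNAs, which disqualifies them as references across these groups. Normalising to them would make an unchanged target appear to fall about fourfold after surgery. We should take the other two forward, confirm their specificity and sample-to-sample stability, and validate their geometric mean in independent samples. In that round, spike-ins before extraction and reverse transcription will check efficiency, while haemoglobin, leukocyte and creatinine measurements will help trace the source of the rise.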